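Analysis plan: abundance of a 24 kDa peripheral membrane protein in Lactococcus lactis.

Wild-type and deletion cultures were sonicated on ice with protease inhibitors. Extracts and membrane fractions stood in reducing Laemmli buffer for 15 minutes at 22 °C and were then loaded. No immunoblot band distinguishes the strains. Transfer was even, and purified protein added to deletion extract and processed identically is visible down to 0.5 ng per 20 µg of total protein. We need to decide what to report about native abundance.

The samples went onto the gel without being heated. Boiling in SDS can abolish the band of even a small, soluble, membrane-associated protein, so a blank from boiled extracts would call for an unheated comparison. These were prepared at 22 °C, which excludes that cause, and no temperature comparison is needed.

We will therefore read the blot as limited by assay sensitivity. We will report the protein as not detected under these growth conditions, with a detection limit of about 0.5 ng per 20 µg of extract. Expression below that level remains possible.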